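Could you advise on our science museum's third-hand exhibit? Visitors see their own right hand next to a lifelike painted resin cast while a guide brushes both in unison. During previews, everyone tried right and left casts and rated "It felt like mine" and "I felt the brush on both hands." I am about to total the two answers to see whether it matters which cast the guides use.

That total could wrongly suggest that the casts are interchangeable. Visitors who see their own hand may feel the brush on both hands with either cast, even though the left one feels less like theirs. Adding the touch answer can bury that loss.

Use "It felt like mine" alone. Subtract each visitor's left-cast rating from their right-cast rating, and run a one-sample t-test against zero. Let that comparison guide your choice. Then examine the touch differences separately, since evidence that touch persists is limited and your resin casts may behave differently.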